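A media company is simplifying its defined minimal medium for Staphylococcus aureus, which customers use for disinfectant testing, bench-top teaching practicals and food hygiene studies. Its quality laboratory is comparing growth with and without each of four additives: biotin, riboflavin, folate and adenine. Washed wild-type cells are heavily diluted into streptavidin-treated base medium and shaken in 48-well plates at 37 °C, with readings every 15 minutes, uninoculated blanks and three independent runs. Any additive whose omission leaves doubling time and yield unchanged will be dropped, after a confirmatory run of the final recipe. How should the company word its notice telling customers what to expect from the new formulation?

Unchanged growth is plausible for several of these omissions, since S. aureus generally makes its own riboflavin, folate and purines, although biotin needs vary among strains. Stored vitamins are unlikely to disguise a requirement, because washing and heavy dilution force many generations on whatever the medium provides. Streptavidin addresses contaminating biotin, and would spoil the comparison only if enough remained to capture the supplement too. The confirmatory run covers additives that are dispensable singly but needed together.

Do customers grow their cultures under the conditions being tested? Bench-top practicals and food hygiene studies often run well below 37 °C, and a pathway that keeps up with demand at one temperature need not do so at another.

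Which additive matters cannot be reasoned out and is suggested only by sparse experimental data. Omitting biotin can make no detectable difference at 37 °C yet lengthen doubling time by about half at 30 °C. Results are mixed between laboratories, so the company needs to check this in its own medium.

Before issuing the notice, it should compare the old and final recipes at 30 °C and room temperature, retaining biotin if its omission slows growth. The notice should then read: "This medium no longer contains [additives]. For strain [name], doubling time and yield were unchanged in shaken culture at 37 °C. At 30 °C and room temperature, we found [results]. Growth may be slower at cooler temperatures, so compare formulations at your working temperature before switching."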